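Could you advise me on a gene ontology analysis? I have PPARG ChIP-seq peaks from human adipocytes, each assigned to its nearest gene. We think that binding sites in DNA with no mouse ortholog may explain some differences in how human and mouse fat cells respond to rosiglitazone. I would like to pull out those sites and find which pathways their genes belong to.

Your pathways depend on how you select those sites. Even lenient liftOver rejects many alignable peaks, possibly around half of its failures, although that proportion is uncertain. An independent alignment misses different ones, however similar its overall coverage.

Using consistent assemblies, run both liftOver (minMatch 0.1) and a query of Ensembl's EPO multispecies alignment, where a single base aligned to a mouse base suffices. Test genes near peaks that neither places, against all peak-associated genes. Examine gene order beside several rescued sites, and see whether your pathways survive a stricter aligned-base cutoff.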